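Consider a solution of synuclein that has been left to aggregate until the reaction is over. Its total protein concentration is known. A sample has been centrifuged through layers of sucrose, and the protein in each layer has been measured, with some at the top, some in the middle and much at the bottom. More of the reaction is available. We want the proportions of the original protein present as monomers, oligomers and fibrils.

Write the mass fractions as M for monomer, L for light oligomer, D for dense oligomer and F for fibril, so that M + L + D + F = 1.

A long gradient run leaves M at the top and L in the middle, but can carry both D and F into 50% sucrose. The bottom signal is therefore D + F. Calling it fibril overstates fibrils and understates oligomers by exactly D. Microscopy identifies shapes but supplies no equation for their masses.

We need a measurement that groups the species differently. At 100,000g for 30 minutes in sucrose-free buffer, fibrils pellet while dense oligomers can remain suspended. So resuspend the reaction without sonication, keep an unspun reference, and spin a known volume. The ratio of supernatant to reference concentration, by HPLC or densitometry, is

s = M + L + D, which gives F = 1 − s.

This also shows why the supernatant cannot simply be called monomer. To split s, immediately run that supernatant through a 10–50% step gradient at 113,000g for 4 hours, with monomer, fibrils and unspun reaction in parallel. Because F has been removed, the bottom now represents D alone.

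Quantify all fractions by SDS-PAGE, weighting by volume. The share recovered in the zone marked by the monomer control is m = M/s. It follows that

M = sm and L + D = s(1 − m).

Multiply each fraction by 100 for percentages.

Each assumption implies a check. The results sum to one algebraically, so recovery must be measured independently. Fibril removal must be complete, so image the bottom fraction with and without pelleting, and if fibrils persist, spin longer and confirm clearance of the fibril control. The pellet must look fibrillar, or F means only pelletable material. Small or dissociating oligomers may still inflate M.

Finally, D is no constant. Evidence that it can be large comes chiefly from one γ-synuclein variant, so measure each sample and validate the spin for other proteins.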